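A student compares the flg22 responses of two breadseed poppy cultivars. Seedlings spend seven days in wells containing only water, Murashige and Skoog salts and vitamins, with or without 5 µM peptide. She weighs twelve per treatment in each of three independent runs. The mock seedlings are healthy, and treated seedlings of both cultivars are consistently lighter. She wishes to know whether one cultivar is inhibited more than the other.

The natural first step is to compare percent inhibition, and here that is correct. Such comparisons can mislead when poppies are treated in the 1% sucrose customary for Arabidopsis, which can conceal a response and exaggerate cultivar differences. These wells contained no sugar, so the weights can be analysed as they stand. Calculate 100 × (1 − mean treated weight / mean mock weight) for each cultivar in each run. Then compare the cultivars, pairing their values by run, and report the difference with its uncertainty.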